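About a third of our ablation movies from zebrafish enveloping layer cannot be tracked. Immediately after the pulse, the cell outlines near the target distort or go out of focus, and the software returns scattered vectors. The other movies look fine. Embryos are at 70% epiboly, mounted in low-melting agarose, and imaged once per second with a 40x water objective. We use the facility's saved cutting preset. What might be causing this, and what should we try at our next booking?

My best bet is that the preset delivers too much energy, creating a cavitation bubble that pushes the tissue out of focus. The enveloping layer is very thin, and a slightly deep cut can also wound the yolk cell. Small differences in depth would explain why only some movies fail.

Check the first frames after the pulse, in transmitted light if available. A round void or expanding ring suggests a bubble, although brief ones will vanish between frames. Leaking yolk or continued bulging suggests a deep cut. If distant cells shift too, the embryo is moving in its mount.

At your next booking, use spare embryos to test power, starting at about half the preset and increasing in small steps until junctions reliably sever and recoil. Use few pulses, focus on the apical junctions, and choose the flat region nearest the objective. Ask the facility to check that the cutting and imaging planes coincide.

If whole embryos move, mount them dechorionated in about 0.8% agarose at a consistent depth and let it set fully. Check the immersion water too.

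Finally, crop the field and image at two to five frames per second, since large jumps between frames also scatter vectors. For existing movies that stay in focus, try tracking the two junction vertices by hand.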